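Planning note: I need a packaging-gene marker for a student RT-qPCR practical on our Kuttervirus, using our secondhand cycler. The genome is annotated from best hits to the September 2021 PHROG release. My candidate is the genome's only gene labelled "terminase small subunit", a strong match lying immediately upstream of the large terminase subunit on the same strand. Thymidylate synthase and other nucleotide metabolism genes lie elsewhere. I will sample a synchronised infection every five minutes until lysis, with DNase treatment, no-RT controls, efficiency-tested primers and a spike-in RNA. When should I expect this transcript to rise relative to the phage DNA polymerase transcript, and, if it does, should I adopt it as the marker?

We should settle the gene's identity first, because a best-hit label can inherit an error from its database family, and small terminase subunits are poorly conserved. Here, though, we have a strong match, no competing candidate, and a position immediately upstream of the large subunit on the same strand. That is the usual packaging arrangement and is evidence independent of the label. The nucleotide metabolism genes lie elsewhere, so there is little reason to suspect a mislabelled member of that cluster, whatever the age of the release.

Kutterviruses have a broadly T4-like organisation, in which replication genes are expressed before the structural and packaging genes. By that analogy, we expect polymerase RNA within roughly the first five to ten minutes and the main terminase rise perhaps five to fifteen minutes afterwards. Those times are estimates that depend on host and temperature, but a cycle lasting a few tens of minutes should give us enough five-minute samples to see the order.

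Could something else mimic that rise? Replication may increase phage DNA a hundredfold, worth nearly seven cycles, and it would do so at about the right time. DNase treatment and no-RT controls address this directly, since a ten-cycle gap puts DNA at about 0.1% of the signal. Read-through might give a little early terminase RNA, but should not obscure a late induction of tenfold or more. That induction is at least three cycles, against the few tenths of a cycle of scatter expected from a working cycler, even a secondhand one. Tested primer efficiencies make the curves comparable, and the spike-in avoids normalising to host transcripts that may collapse during infection.

We should therefore expect this transcript to rise after the polymerase transcript and stay high towards lysis. If it does, the risk of having picked a misleading gene is small, and we should adopt it as the packaging-gene marker and run the practical as planned.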